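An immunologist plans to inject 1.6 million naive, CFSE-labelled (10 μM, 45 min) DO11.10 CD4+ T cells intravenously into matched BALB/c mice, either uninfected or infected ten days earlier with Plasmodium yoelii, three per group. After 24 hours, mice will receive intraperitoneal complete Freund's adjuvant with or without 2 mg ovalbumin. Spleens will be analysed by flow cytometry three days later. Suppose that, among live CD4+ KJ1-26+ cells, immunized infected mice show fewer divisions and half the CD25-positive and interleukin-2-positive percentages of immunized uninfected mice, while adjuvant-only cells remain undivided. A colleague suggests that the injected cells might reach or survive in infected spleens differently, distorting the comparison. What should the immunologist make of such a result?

A donor T cell first spends 45 minutes in 10 μM CFSE, a fairly heavy exposure that could reduce its viability or responsiveness. Both groups receive the same preparation, however, and division in immunized uninfected mice shows that the surviving cells can respond. Labelling is therefore unlikely to create the difference.

After injection, the cell reaches lymphoid tissue within hours and waits a day for antigen. In an infected mouse it meets an enlarged, inflamed spleen with disturbed T cell zones, where it may well settle or survive less efficiently. Yet divisions and marker percentages are measured among the live donor cells recovered, so halving their number would not itself change either. Fewer arrivals would, if anything, ease competition for antigen and favour division. To create the whole result, loss would have to favour responders strongly: lowering a positive fraction from 60% to 30%, for example, requires removing about 70% of positive cells while sparing all the others. Some selective death or exit is possible, but day three is early for contraction, and nothing here points to loss on that scale.

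Once the cell meets ovalbumin, it expresses CD25 and interleukin-2 within hours and starts dividing after a day or so. Both markers are transient, so low values could mean that a response has already peaked. Such cells should have divided more, though, and these have divided less. The undivided adjuvant-only cells also show that neither infection nor adjuvant drove proliferation without antigen.

The immunologist should read the result as impaired antigen-specific activation and proliferation of naive CD4+ T cells in the spleens of infected mice. Different overall homing or survival would not overturn this, and absolute donor counts in the existing adjuvant-only groups would show its extent. The experiment leaves open whether the cause is poorer antigen presentation, fewer encounters with dendritic cells or suppressive signals.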